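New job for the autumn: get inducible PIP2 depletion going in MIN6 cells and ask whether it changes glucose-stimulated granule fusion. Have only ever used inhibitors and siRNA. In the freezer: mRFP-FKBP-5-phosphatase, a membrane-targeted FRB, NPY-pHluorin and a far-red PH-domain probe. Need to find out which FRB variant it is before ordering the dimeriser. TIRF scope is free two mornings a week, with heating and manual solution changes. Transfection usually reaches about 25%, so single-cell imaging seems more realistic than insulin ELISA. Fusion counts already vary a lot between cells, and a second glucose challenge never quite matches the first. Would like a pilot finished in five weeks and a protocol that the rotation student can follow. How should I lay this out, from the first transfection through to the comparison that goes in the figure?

Give each cell one glucose challenge, and compare active against phosphatase-dead enzyme, both with dimeriser. That avoids the unreliable second response and controls for drug effects.

1. In week one, sequence the FRB and obtain the dead control. Wild-type FRB needs rapamycin (100 nM), while T2098L also accepts AP21967 (about 500 nM), which largely spares mTOR. Check that any FRB tag won't overlap with pHluorin. Transfect low-passage cells with FRB, enzyme and reporter at 2:1:1, and image 48 hours later.

2. In week two, validate depletion using the PH probe. In TIRF, mRFP should rise and the probe fall within a couple of minutes. If recruitment is weak, increase the FRB. Also confirm that glucose increases fusion in reporter-only cells, since MIN6 lose responsiveness with passage.

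   The enzyme is active before recruitment and may lower PIP2 even while the probe stays at the membrane. This varies between systems and may not affect fusion, so check by comparing glucose responses with active and dead enzyme, both with FRB but no dimeriser. If they differ, try lower or briefer expression and recheck. If that fails, include both groups in the figure, since the effect isn't all acute.

3. In weeks three and four, collect data from four independent transfections. Preincubate staggered dishes for an hour in KRBH with 2.8 mM glucose. At 37°C, record two minutes of baseline, add dimeriser for three minutes, then raise glucose to 20 mM for ten. Image pHluorin at about 10 Hz, with mRFP and probe snapshots before and after dimeriser. Adding an equal volume of warm, double-strength solution makes manual mixing more reproducible.

4. Run about six dishes each morning, alternating conditions and aiming for 15 to 20 cells per group overall. Choose cells before stimulation using written expression criteria. Finish with 50 mM ammonium chloride to reveal the labelled granules. If four plasmids prove too much, validate with the probe in sister dishes.

5. In week five, count events blind and calculate stimulated minus basal rate per footprint area. Plot every cell with the transfection means overlaid, and compare those means, paired by day. Put the depletion trace and cumulative fusion curves alongside. With your variability, expect this pilot to resolve only a large effect.

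If fusion changes, follow up with 30 mM KCl and calcium imaging, because PIP2 also regulates KATP and calcium channels, so the effect could lie upstream of fusion.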